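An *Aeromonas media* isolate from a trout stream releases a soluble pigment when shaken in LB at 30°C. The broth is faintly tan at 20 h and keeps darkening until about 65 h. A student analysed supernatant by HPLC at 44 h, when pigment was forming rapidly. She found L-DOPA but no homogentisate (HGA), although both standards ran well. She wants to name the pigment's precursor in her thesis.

**1. Does her result exclude pyomelanin, the pigment made from HGA?**

No. Free HGA can be almost gone while a culture is still darkening, probably because it oxidizes quickly and its products go on polymerizing. L-DOPA also occurs in unpigmented *Aeromonas*, so its presence does not establish DOPA-melanin.

**2. When should she sample instead?**

She should sample a fresh culture as soon as it turns tan, at about 20 h. Half a day either way can lose most of the signal. That window rests mainly on one strain, so she should check it by also sampling near 12 and 28 h.

**3. How should she analyse the samples?**

She should spin them at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again and store at −20°C. After threefold dilution in 10 mM acetic acid and 0.45 µm filtration, she can run them on C18 in 90% 10 mM acetic acid and 10% methanol, reading at 290 nm. Spiking with HGA standard checks the peak's identity.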